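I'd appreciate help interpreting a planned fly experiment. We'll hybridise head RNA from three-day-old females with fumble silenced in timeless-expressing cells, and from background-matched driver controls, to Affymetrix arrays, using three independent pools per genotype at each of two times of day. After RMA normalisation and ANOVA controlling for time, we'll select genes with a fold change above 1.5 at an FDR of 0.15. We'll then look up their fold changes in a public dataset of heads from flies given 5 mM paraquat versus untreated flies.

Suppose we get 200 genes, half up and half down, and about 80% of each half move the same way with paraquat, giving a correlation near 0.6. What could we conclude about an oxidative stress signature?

The natural reading is that silencing fumble shifts head gene expression in a way that resembles the response to paraquat.

Could the lenient cutoff have manufactured that resemblance? An FDR of 0.15 means that roughly 30 of your 200 genes might be false positives. But you selected them without reference to the paraquat data, so those genes should agree in direction only about half the time, weakening the correlation. Chance would give about 100 concordant genes, whereas you would have about 160. Co-regulated genes aren't fully independent, but that is still a wide margin. Agreement in both the up and down halves also rules out a simple overall shift in either dataset as the explanation.

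The reading therefore holds, and you could conclude that the knockdown heads show a paraquat-like transcriptional signature, consistent with oxidative stress. Report the concordance for each half, the correlation and a scatter plot of the paired fold changes. The threshold makes any individual gene less certain, but the pattern across the set is well supported.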